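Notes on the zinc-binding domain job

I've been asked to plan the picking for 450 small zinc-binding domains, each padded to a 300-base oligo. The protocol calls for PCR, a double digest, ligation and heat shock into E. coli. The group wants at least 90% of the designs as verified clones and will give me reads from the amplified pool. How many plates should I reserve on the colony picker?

Frequencies on the plate are less even than frequencies in the PCR tube, and padding to one length doesn't prevent that. So the reads I'm being offered give me only an optimistic limit. A pool that looks nearly complete at seven picks per design can give just half its designs at twenty. The gap can also be nearer ten percentage points, so I can't simply build in a margin.

I need reads from the transformants. I'll ask for spare plates from one transformation, scrape many more colonies than we'd ever pick, and have those plasmids and the amplicon sequenced with very little extra PCR. At matched depth, I'll simulate picks from both, treating unseen designs as lost and subtracting mutant and mixed clones.

A gap between the curves would show skew without telling me its source. What matters is whether the colony curve reaches 405 designs. If it does, I'll book that many picks. If only the amplicon curve does, I'll try combining several new ligations and transformations, with no assurance that it helps, and measure again before booking.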